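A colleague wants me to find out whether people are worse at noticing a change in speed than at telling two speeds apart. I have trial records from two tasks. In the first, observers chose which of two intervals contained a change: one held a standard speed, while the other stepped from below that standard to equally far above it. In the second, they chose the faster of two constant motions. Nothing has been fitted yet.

The two intervals in the change task end at speeds only half a step apart, and that gap lets someone answer without seeing any step. So I'll fit accuracy against (v_end − V)/V, where V is the standard, and compare it with the ordinary task's (v_test − V)/V at the same accuracy.

If I scored the full step, an equally sensitive observer would look twice as bad when comparing end speeds, or about 1.4 times as bad when comparing the changes within intervals. Dividing by starting speed would exaggerate that further. The full step goes in a labelled second analysis.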